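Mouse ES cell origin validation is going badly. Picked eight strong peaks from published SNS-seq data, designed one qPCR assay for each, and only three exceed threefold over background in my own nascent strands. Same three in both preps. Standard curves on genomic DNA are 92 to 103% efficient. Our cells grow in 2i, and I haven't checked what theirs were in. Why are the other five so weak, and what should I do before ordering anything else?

My best bet is that those five are weak at the positions you're assaying, because a tall SNS-seq peak doesn't reliably predict qPCR enrichment. Getting the same three twice, with good efficiencies, argues against random prep failure or bad primers. I'd consider these causes, in order:

1. Some published peaks are inflated. Lambda exonuclease digests GC-rich and G-quadruplex DNA poorly, so such sites can look like strong origins. Favour peaks that reproduce across studies, disappear in an RNase-treated control, or have support from an independent method.
2. Your amplicons miss the summits. Each samples one point on a peak, so even with strands of 0.5 to 2 kb, a couple of hundred base pairs may matter and being a kilobase away can lose most of the signal. Primer design often pushes you off a GC-rich centre. Confirm the genome build, too.
3. Origin use differs between the cultures. Cells in 2i and serum differ in transcription, DNA methylation and cell cycle profile, so this moves up the list if theirs were in serum.
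4. Your background is high, compressing every ratio. This is likelier if even your best three only reach four or fivefold. Incomplete digestion, Okazaki fragments or a background site near an origin could each do it.

Before ordering, spend an afternoon on their methods and raw tracks. Check the medium, cell line and strand size, then plot your eight amplicons against their signal and any control track. See whether summit distance or control signal separates the five from the three.

At the bench, run your existing assays on a prep treated with RNase before the exonuclease. True nascent strand signal should collapse, which also validates your three positives. Normalise each site to genomic DNA from your cells, and use a second background site if you have one. If their medium differed, grow a parallel culture in it for several passages and compare.

Only then order two or three tiled assays, about 200 bp apart across the summit, for each peak you may have missed. If those stay flat, choose new candidates, or proceed with your three if they're enough.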